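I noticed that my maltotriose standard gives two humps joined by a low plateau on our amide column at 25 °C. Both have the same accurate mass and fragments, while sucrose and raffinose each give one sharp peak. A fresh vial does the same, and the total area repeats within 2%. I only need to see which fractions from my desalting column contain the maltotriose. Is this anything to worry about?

No, that is normal for maltotriose on an amide column. The two humps are its alpha and beta anomers, which the column partly separates, and the plateau comes from molecules that switch form during the run. Sucrose and raffinose have no free reducing end, so they can't interconvert, and their sharp peaks show that the column is fine.

You can screen your fractions with the method as it is:

1. Run the standard and set one integration window covering both humps and the plateau.
2. Dilute a little of each fraction to roughly the starting acetonitrile concentration, since watery injections distort peaks on amide columns.
3. Plot the total area against fraction number and pool the ones containing maltotriose. Salt can suppress the signal or change the adduct, so a quick conductivity reading helps you decide about fractions near the salt peak.

If you ever want a single peak, warming the column to around 60 °C or using about 0.1% ammonium hydroxide in the mobile phase usually merges the humps by speeding up the interconversion. Check your column's temperature and pH limits first. For finding your fractions, neither change is needed.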